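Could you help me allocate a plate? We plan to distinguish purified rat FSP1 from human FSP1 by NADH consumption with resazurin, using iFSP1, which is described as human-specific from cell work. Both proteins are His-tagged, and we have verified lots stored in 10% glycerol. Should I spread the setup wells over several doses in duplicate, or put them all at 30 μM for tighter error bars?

You would be carrying a selectivity claim from living cells over to isolated proteins. A compound that spares one species in culture may merely prefer the other in a tube, and a large dose can then suppress both.

Your rat enzyme is the one presumed to be spared. If it responds at 30 μM, extra replicates will only measure that response precisely, and you may discard a sound lot as mislabelled or contaminated.

For rat, this is a suspicion, but there is a close precedent. Although iFSP1 is human-specific in cells, it inhibits purified mouse FSP1 in this assay, for unknown reasons. The IC50 is about 13 μM, against 0.33 μM for human. Thus 30 μM substantially inhibits both, whereas about 2 μM separates them.

So spread the wells. Titrate both verified lots over 0.01–100 μM, as solubility allows, at fixed substrate concentrations. Fit blank-corrected rates relative to solvent. If the curves separate, test near the geometric mean of your own two IC50 values, and set limits from independent runs with both references on the plate.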